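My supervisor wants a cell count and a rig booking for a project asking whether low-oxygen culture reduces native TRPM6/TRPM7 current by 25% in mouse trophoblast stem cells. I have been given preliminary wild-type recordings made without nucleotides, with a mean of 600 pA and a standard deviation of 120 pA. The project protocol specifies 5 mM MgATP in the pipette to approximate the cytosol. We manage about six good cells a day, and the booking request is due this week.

The quick calculation uses n ≈ 16 × (SD/difference)² for 80% power at a two-sided 5% level. A 150 pA difference gives about 11 cells per group, or four days altogether.

But will I have 600 pA? Only if native channels ignore MgATP, as overexpressed heteromers reportedly do. Native TRPM6 just moves the IC50 from around 1.5 to 3.2 mM. My baseline should be 600 / (1 + (5/3.2)^1.8), or roughly 185 pA, so the difference I am chasing is about 46 pA.

If all the scatter shrank proportionally, the count would stand. Leak and noise will not shrink, though. Supposing the SD fell only to 70 pA, I would need about 37 cells per group, or thirteen days. That SD is a guess, so I need to measure it.

I will request pilot time first and interleave 0 and 5 mM at matched free Mg2+, reading +80 mV at about 400 seconds. If the ratio is far from 0.3, I will titrate and refit. The main booking will rest on the mean and SD at 5 mM.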